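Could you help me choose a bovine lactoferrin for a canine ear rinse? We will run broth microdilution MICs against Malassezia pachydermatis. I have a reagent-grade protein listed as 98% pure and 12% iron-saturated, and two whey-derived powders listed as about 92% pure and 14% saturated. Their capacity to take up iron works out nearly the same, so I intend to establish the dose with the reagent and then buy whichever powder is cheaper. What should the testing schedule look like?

Test all three products, each at three iron levels, and measure their fragment content before setting a dose. Matching iron-binding capacity does not make them interchangeable. Largely intact lactoferrin can need roughly 8 to 16 times the concentration of a fragment-rich powder, even after its iron is stripped, probably because some fragments are far more antifungal than the parent.

1. Run each lot on SDS-PAGE at about 2 and 100 μg per lane. The heavy lane exposes minor fragments. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF. Base your expectations on this profile, since reagent grades can contain fragments too.
2. Divide each product into three portions and leave one untreated. Dialyse the second against pH 3 citrate for a day, then water for a day. Load the third with ferric nitrilotriacetate at two irons per protein, then dialyse it.
3. Remeasure protein, because dilution in the tubing can look like lost potency. Measure iron by ICP-MS and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
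4. Assay all nine portions together with one medium and endpoint, going up to about 1,024 μg/ml so that weak material has a chance to give an MIC.
5. Compare portions within a product for the iron effect, and compare the depleted products for the source effect. Treat a single twofold step as inconclusive.

A powder may stay active after dialysis and fail after loading. Neither result rules out fragments, which can be retained in the tubing and may be released less readily from iron-loaded protein. To establish their role, test size fractions or a controlled digest of intact material.

The expected gap rests on few products, and the fragment link is correlational. Your lipid-supplemented medium may also change it, so confirm the chosen lot in the rinse itself.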